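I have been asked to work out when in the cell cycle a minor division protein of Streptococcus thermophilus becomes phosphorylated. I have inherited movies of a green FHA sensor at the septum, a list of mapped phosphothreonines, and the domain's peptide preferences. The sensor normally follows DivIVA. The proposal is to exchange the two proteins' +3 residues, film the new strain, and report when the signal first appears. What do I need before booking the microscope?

Septal fluorescence reflects binding to whole proteins, whose other surfaces and supply of phosphothreonine can outweigh the local motif. After the exchange, I could still be timing DivIVA.

So I need to establish whose signal it is. I will change each threonine to alanine separately, check cell shape in our medium, and confirm that both swapped proteins remain phosphorylated.

My main effort goes into what else holds the sensor. I will model it against both complete phosphoproteins and seek contacts unique to DivIVA outside the peptide. Then I will mutate that contact on DivIVA, on the sensor, and on both. Dimming counts only with unchanged phosphorylation and sensor levels, and no aggregates. I will also try FHA domains with other preferences. If all follow DivIVA, it may simply offer the most accessible phosphothreonine.

Transferring the extra surface or changing domains might work once DivIVA's site is removed, but neither is proven. I will report timing only from signal that requires both the kinase and the minor protein's threonine.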